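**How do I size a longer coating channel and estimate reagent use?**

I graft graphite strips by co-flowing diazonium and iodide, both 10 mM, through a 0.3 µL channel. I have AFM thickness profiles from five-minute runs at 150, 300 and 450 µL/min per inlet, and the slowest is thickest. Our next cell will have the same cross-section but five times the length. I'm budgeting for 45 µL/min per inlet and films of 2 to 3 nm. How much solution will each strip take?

**Best answer**

Settle the flow before ordering anything. Your new cell holds 1.5 µL, so your budget implies one second of residence, while your data cover only 0.02 to 0.06 seconds. Thickness can peak between those regimes, apparently because iodine produced alongside the aryl radicals accumulates and traps them. Extending your trend could overpredict thickness two- to threefold.

1. **Convert flows to residence times.** Divide volume by the sum of both flows. A starting target of 0.2 seconds means 45 µL/min per inlet in the old cell and 225 in the new one.

2. **Find the peak.** This is the essential step. Add five-minute runs at 10, 20, 45 and 90 µL/min in the old cell. If you cannot, keep your best measured condition.

3. **Measure consistently.** Scratch to bare graphite, resolve 1 nm steps and compare identical positions, since the iodide side runs thinner. Raman D/G reports bonds to graphite and misses multilayer growth.

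4. **Inspect the lengthwise profiles.** A rise followed by a decline warns against longer residence.

5. **Model the new cell.** Include radical production, grafting, iodine formation and trapping at about 10¹⁰ M⁻¹ s⁻¹. Use no-slip walls and concentrations next to the graphite. Fit the grafting and iodine formation constants to your profiles, holding one flow back to test the prediction.

6. **Transfer and verify.** Multiply your best flow by five and test either side of it in the new cell. Slow-flow evidence is sparse, and the iodine explanation is inferred from kinetics and modeling.

7. **Set the duration.** Expect minutes for about 2 nm and perhaps two hours for 3 nm. If continuous coverage matters most, try an hour near one second of residence instead.

8. **Multiply flow by time.** If 225 µL/min holds up, each strip needs about 1.1 mL of each solution for five minutes, or 27 mL for two hours, plus priming volume.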